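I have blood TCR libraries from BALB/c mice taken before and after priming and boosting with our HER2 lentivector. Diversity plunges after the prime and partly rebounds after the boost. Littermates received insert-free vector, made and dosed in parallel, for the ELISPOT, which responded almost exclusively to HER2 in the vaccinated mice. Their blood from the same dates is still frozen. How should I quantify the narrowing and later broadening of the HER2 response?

Sequence the littermates' blood first, because so far neither trend can be assigned to HER2. Insert-free particles can depress bulk diversity about as deeply as a vaccine, possibly tenfold. Few data support that magnitude, and your freezer holds the check. A lopsided ELISPOT offers little reassurance, as it misses cells that recognize untested components or secrete other cytokines.

Equalize depth across all libraries and convert clonotype frequencies p to D = exp(−Σ p ln p). For each injection, compare the per-mouse log10(D_after/D_before) between groups. Only a change beyond the littermates' supports a HER2 effect, though matching curves would not mean that vaccination failed.

Next, total the frequencies in bins divided at 0.01%, 0.1% and 1%. The top bin may distinguish the groups best, provided the gap exceeds the scatter among mice. Search also for V and J preferences confined to vaccinees, expecting few shared sequences.

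Finally, sequence HER2 multimer-sorted cells after each dose before claiming broadening. A rebound in blood need not occur among the specific cells.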